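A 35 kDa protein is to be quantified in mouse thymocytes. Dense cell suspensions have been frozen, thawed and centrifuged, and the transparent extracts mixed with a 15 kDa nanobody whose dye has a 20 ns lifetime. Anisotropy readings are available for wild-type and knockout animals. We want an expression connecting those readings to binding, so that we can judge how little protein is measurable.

Start from r = 0.4/(1 + τ/θ), with lifetime τ and rotational correlation time θ. At 0.6 ns per kDa, free probe gives 0.12 and complex gives 0.24. But θ also scales with viscosity, and spun extracts retain DNA and RNA. Slowing free probe by a third, to θ = 12 ns, gives 0.15 without any target.

Therefore, digest both polymers with Benzonase and 5 mM MgCl2 before blaming optics or setting limits. Try 90 minutes at 37 °C, extending until knockout readings plateau. Viscosity is only the suspected cause, so measure the benefit against an enzyme-free incubation.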